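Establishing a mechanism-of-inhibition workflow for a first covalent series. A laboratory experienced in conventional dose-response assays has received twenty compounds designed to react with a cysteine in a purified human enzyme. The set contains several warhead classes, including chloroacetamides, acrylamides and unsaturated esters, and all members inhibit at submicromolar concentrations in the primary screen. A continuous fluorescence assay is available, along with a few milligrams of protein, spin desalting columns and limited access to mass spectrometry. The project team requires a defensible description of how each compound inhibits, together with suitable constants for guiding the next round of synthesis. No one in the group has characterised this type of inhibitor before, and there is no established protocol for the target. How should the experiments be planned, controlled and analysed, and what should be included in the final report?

Establish reversibility first, then measure the constants appropriate to each mechanism.

1. Determine Km and conditions giving linear controls at constant DMSO. Minimise thiols and check fluorescence interference.
2. Measure IC50 after 5, 30 and 60 minutes of preincubation, including unreactive analogues.
3. Preincubate at ten times IC50 for both 1 and about 12 hours, stability permitting, since mild electrophiles may become irreversible hours after progress curves flatten. Dilute 100-fold and follow recovery against equally aged vehicle, reversible and irreversible controls. Recovery falling towards zero with longer preincubation suggests slow inactivation. Confirm with fresh desalting columns.
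4. Fit progress curves at eight concentrations, correcting for substrate competition. Obtain kinact/KI for irreversible compounds (only apparent if irreversibility lags inhibition), separating the constants only if kobs saturates, and Ki and off-rate for reversible ones.
5. Check intact mass for each warhead class, including suspected slow inactivators, then map the site on the leads.

Report each compound's mechanism, supporting evidence, constants with uncertainties, assay conditions, preincubation times and glutathione reactivity.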